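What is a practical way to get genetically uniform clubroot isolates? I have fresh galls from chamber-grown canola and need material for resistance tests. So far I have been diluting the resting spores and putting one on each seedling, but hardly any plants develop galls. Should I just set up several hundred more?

Lone spores usually fail, so use everything inside one intact host cell instead. Those thousands of spores infect most pots and usually give a nearly pure isolate, probably because one genotype dominates the cell.

Take mature, undecayed galls, about five weeks old at 20°C, and keep some for DNA. Digest chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase, shaking gently for 90 minutes in darkness at room temperature. Pick sharp-edged, full cells without leaks or internal boundaries, and rinse each through water drops until no stray spores show. Vortex gently with small beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings in one pot, and wait five weeks.

Some isolates stay mixed, so check each with markers that are mixed in the parent. Confirm by sequencing parent and isolates to 40×, with depth at least 10 and minor-allele frequency at least 5%. Keep those where about 1% or fewer of called SNPs are mixed, and test several per gall.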